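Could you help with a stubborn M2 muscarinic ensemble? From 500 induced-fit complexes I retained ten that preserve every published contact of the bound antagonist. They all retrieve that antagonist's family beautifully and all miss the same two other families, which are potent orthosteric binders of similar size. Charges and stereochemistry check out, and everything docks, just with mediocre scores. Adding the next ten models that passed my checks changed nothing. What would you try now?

Your contact filter is probably selecting the same antagonist-shaped pocket repeatedly, which explains why ten more changed nothing. I'd drop it, even the Asp103 salt bridge requirement. Screening uses the empty pocket, so one formed around a flipped pose or missing contact may suit other families. Try these in order:

- Cluster the well-scoring complexes by interaction fingerprint and take each cluster's best scorer, including singletons. Dock several members of each family plus charge-matched decoys into these and the crystal. Keep three to five with complementary enrichment. If rejected models rescue the missing families, the filter was responsible.
- If none does, rerun induced fit around a potent member of each missing family, letting Tyr104, Tyr403, Tyr426 and Trp155 move.
- If those families are agonists, start from active-state M2 (4MQS), whose pocket is much more contracted.

Validate on held-out compounds, and merge results by rank within each model so that one generously scoring receptor doesn't dominate.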